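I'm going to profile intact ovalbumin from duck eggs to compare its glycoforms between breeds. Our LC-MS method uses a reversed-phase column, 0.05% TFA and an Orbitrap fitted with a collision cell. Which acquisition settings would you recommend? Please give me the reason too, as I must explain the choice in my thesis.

TFA adducts can split your signal. Compare minimum-energy All Ion Fragmentation (AIF) and in-source dissociation against neither, checking adduct-to-parent ratios and glycan loss.

For human chorionic gonadotropin on an Exactive Plus, AIF removes most adducts, while halving TFA leaves them. That isn't established for ovalbumin. AIF may knock the acid off, but this doesn't explain the whole signal gain. Nobody knows why in-source dissociation sometimes fails.

If adducts matter, adopt the most effective mode that preserves your glycoform pattern. Should they still interfere, use AIF with 0.05% difluoroacetic acid instead of TFA, provided you can sacrifice some separation.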